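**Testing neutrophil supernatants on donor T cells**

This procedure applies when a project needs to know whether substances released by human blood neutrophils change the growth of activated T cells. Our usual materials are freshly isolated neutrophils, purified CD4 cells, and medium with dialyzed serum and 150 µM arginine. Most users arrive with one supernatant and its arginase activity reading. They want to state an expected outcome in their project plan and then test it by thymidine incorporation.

1. **Predict from the conditioning time first.** Expect supernatants taken within 24 hours to enhance proliferation, often severalfold, with no inhibitor added. Expect suppression at about 48 to 72 hours. A small stimulatory factor is present within minutes, but arginine takes days to run down.

2. **Do not infer direction from the enzyme reading.** It reports capacity under optimized conditions and can be high in both stimulatory and suppressive samples.

3. **Harvest at 30 minutes and 24, 48 and 72 hours.** A single harvest shows only one side of the reversal. Use 0.25, 1.25 and 5 million neutrophils/ml, because thin cultures may fail to suppress even on day three.

4. **Run every condition with and without 1 mM nor-NOHA.** Add it when plating the neutrophils, since later inhibition cannot restore arginine already destroyed. Include inhibitor-only medium to reveal drug effects and arginine-free medium to show full deprivation.

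5. **Measure arginine at collection and after T cell culture.** A fall to a few tens of micromolar at collection can accompany full suppression, although there is no exact threshold. Low final values may also reflect consumption by growing T cells.

6. **Activate for 48 hours, then pulse with labeled thymidine for 16 hours.** Divide counts by the same donor's activated medium control to allow for donor variation. Verify increases by dye dilution, which follows division directly.

7. **Compare the paired arms.** The inhibited arm estimates available stimulation, and the difference estimates the contribution of arginase. Confirm suppression with another inhibitor or 500 to 1,000 µM arginine. Rescue should overshoot control because the stimulant remains.

8. **Report time and density with every conclusion.** This schedule rests on little replication, and isolation may itself encourage release of the factor. Check complete serum too, in case the factor supplies something dialysis removes. Direct cocultures, deliberately activated neutrophils and tumors require separate testing.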